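Dear student,

How much can a disabled thing still do? The yeast kinase Cdc5 barely binds its target peptide in a tube once two phosphate-contacting residues are mutated. In cells, a substantial share still reaches its chromosome sites, possibly helped by an intact binding groove and several docking points on its partner.

Or take T7 promoters in engineered bacteria. However much repressor is supplied, some expression persists, possibly because polymerase slips in after replication, and it grows with promoter strength. In both cases, the supposed zero is a reduced activity that favourable conditions make substantial.

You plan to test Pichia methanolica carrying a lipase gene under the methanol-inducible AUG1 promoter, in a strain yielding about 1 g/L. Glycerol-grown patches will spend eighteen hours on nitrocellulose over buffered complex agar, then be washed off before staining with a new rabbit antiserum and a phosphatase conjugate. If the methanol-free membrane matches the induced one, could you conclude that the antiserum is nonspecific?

Your uninduced promoter, like the repressed T7 promoter, may be quiet only relative to its full strength. And just as the cell may make the most of feeble Cdc5 binding, long collection and enzymatic staining may make the most of a little lipase. You could discard an antiserum for correctly detecting its antigen.

That conclusion would therefore be unsafe. With AOX1 in Pichia pastoris, a heavy secretor can stain equally at zero and 1% methanol, and only a poor one visibly responds, around 0.05–0.2%. The evidence is narrow, so for your species I only suspect it. Add empty-vector patches and develop everything for the same time. If they stay pale, the staining depends on your construct. If they darken too, investigate nonspecific binding or leftover yeast phosphatase.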